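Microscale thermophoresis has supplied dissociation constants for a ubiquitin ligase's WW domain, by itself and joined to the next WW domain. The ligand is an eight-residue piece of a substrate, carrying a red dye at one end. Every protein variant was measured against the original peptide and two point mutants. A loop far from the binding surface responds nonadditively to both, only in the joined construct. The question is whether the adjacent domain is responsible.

Every binding energy, RT ln Kd, belongs to protein, peptide, and dye together. So does the coupling C = RT ln[(product of single-mutant Kd values)/(wild-type Kd × double-mutant Kd)]. Ligand contributions therefore need not cancel in D = C(joined) − C(alone).

Matching wild-type affinity fixes only one of four terms, and mutating another position retains the same fragment. Hence D could vanish on extension, although how commonly is unknown.

Remeasure both constructs' cycles with a longer native peptide. Credit the adjacent domain if D persists beyond error, and otherwise call it ligand-specific.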